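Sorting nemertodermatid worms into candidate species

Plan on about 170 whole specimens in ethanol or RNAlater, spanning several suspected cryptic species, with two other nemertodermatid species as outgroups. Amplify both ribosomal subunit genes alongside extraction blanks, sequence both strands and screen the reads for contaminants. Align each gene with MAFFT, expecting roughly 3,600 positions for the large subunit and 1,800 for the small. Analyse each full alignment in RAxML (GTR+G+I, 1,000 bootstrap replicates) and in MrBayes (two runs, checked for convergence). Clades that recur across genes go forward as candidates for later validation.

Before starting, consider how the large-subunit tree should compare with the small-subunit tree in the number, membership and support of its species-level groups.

The comparison depends mostly on how much variation each gene carries. The large subunit is twice as long and has rapidly evolving expansion segments, so it should accumulate several times as many differences between close relatives. The small subunit can be nearly identical in recently separated species.

Those variable segments are also the hardest to align, and keeping every position could introduce false signal. To change your candidates, though, misalignment would have to outweigh the real differences among close relatives, whose sequences are usually easy to align with one another. The ambiguity will lie mainly between distant lineages and the outgroups, affecting rooting and deep branches. A rerun with those regions masked is a cheap check, but I would expect the same species-level groups, perhaps with less support where useful sites were removed.

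The handling is unlikely to create groups either. Residual ethanol or RNAlater salts can inhibit PCR from such tiny animals, but that causes failed reactions, and normal extraction washes largely remove them. Whole worms also bring gut contents, which blanks cannot reveal. However, prey DNA should give mixed traces or plainly foreign sequences that your screening will catch.

Finally, both genes sit in the same ribosomal repeat and share a history. Their agreement is therefore a good check on sequencing and analysis, but your later validation should include an unlinked locus.

I expect largely congruent trees, with the large subunit resolving as many species-level groups or somewhat more, generally with higher bootstrap values and posterior probabilities. Well-separated groups should contain the same specimens in both, while the small subunit may merge the closest pairs or leave them unresolved. Go ahead as planned, and keep any clade supported by the large subunit and merely unresolved by the small as a provisional candidate. Strongly supported conflict in membership should be rare and would warrant checking for a sample mix-up.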